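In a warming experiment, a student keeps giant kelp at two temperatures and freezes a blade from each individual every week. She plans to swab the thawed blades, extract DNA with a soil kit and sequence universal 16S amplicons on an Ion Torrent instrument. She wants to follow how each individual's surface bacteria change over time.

Universal 16S primers also copy chloroplast DNA, whatever the sequencer.

1. Why reconsider swabbing? It breaks host cells, so chloroplast reads displace bacterial ones.

2. What can replace it for frozen blades? Loosen bacteria with detergents and enzymes, using 1% BFR Peroxyvir in sterile phosphate-buffered saline (25 °C, 180 rpm, two hours). After 15 minutes at 300 × g, respin the supernatant (10 minutes, 10,000 × g, 4 °C) and extract the pellet.

3. Which kit should she pilot? QIAamp Fast DNA Stool comes first. Bead beating can increase chloroplast carryover, and kelp extracts need purity more than concentration.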